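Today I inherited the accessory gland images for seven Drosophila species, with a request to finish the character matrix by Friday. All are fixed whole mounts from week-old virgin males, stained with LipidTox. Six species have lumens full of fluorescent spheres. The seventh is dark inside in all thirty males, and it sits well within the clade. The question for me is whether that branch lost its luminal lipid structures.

I can't tell yet whether dye ever entered that lumen. This species' wall could block it even though its relatives stain, and thirty males would share the same wall. I'll enter unknown.

Next I'll nick new glands, restain and look beside the nick, checking that secretion remains. A positive relative gets identical handling. I also need differential interference contrast images and opened glands stained with a second dye, LysoTracker Deep Red.

If LipidTox reveals luminal structures, I'll enter present. Absent requires both dyes to be negative on exposed contents, with no matching spheres visible optically. Otherwise unknown stays.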